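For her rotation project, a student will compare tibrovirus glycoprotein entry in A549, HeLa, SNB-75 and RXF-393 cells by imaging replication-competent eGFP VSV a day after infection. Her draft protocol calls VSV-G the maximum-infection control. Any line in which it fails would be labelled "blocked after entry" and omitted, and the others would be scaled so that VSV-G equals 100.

This protocol would mislabel half of her panel. SNB-75 and RXF-393 both resist VSV-G, but Beatrice Hill virus G infects them efficiently on the same core. Their block therefore concerns entry through VSV-G, and the reporter works once inside. Nor is VSV-G a maximum, so scaling to it overstates other envelopes wherever it struggles. She should image the full set of envelopes on all four lines, include each line that any of them infects strongly, and present the unscaled share of fluorescent cells as a percentage, with VSV-G shown alongside.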